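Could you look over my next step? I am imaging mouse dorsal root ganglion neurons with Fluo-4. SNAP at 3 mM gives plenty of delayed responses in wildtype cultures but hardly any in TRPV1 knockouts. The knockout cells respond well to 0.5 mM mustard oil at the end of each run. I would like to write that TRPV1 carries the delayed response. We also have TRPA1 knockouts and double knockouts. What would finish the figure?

Hold that conclusion, because deleting TRPV1 can nearly eliminate SNAP responses carried by TRPA1. So much mustard oil can activate TRPA1 even when its sensitivity is reduced.

Your deciding experiment is acute blockade in wildtype cells. Start 1 µM BCTC or 100 µM AP-18 three minutes before a five-minute SNAP application, and score onsets before and after about one minute separately. If BCTC removes the early responses but spares most delayed ones, while AP-18 removes the delayed ones, TRPA1 carries them and TRPV1 probably supports it.

Next, try restoring the knockout response with ten minutes of 100 µM forskolin plus 50 µM m-3M3FBS, keeping untreated sister coverslips. Expect only partial recovery. Treated double knockouts should remain around one percent while still responding to ATP.

Run a small pilot across all four genotypes first, reporting amplitudes alongside counts. The mechanism is unproven and labs' findings vary, so your cultures must settle whether this applies. Pilot any new agonist afresh, too: lidocaine and hemin still activate many neurons lacking TRPV1.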